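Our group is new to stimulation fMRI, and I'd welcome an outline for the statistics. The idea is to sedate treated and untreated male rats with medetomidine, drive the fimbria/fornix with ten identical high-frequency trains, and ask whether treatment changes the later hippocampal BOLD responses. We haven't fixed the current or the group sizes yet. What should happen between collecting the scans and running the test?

Sort the sessions before you average them. Rats prepared this way show either a transient or a sustained first hippocampal response, and sustained sessions respond more strongly to late trains. Unequal proportions can thus resemble a treatment effect.

Superimpose the dorsal hippocampal time courses from the stimulated side, each scaled to its opening baseline. Without knowing treatment, decide for every scan whether the first response has recovered before the second train, and list the numbers per group. Quantify trains five to ten as 100 × (signal / baseline − 1), each against its preceding 12 seconds, and average them.

With a single pattern, pool. With two, compare them in untreated rats, region by region. Pool where they closely agree, and elsewhere test treatment within one class.

"Will sticking to one class definitely give us the right answer?"

No. It can be done, but better conclusions are not assured. You lose sessions, and if treatment influences the pattern, selecting on it can bias the comparison. Commit to reporting the pooled result as well, and run a pilot at your chosen current to set group sizes.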